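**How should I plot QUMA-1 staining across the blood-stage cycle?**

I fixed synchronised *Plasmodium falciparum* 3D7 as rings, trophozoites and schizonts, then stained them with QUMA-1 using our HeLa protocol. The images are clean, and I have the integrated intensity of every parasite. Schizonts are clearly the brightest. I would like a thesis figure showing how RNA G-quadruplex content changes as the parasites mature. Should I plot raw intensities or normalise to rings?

**Best answer**

Neither plot can be labelled as RNA yet. QUMA-1's selectivity in human cells does not appear to carry over to fixed *P. falciparum*, where much of the signal is nuclear and DNase-sensitive and only some is RNase-sensitive. Your totals overstate RNA, and schizonts could be brightest simply because they contain the most DNA. The evidence is limited and qualitative, so no correction factor exists.

For each stage, treat parallel fixed, permeabilised slides for one hour at 37°C with buffer, DNase (about 0.12 U/µl), RNases A and T1, or both treatments. Stain with 1 µM QUMA-1 and DAPI, keeping an extra slide unstained. Check that DNase removed the DAPI signal, and measure nucleus and cytoplasm separately where you can.

Within each stage, estimate each enzyme's sensitive fraction as (buffer-only − digested)/(buffer-only − unstained). Anything surviving both suggests nonspecific binding or incomplete digestion.

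Plot only RNase-sensitive, DNase-resistant signal as candidate RNA quadruplexes. If you cannot run the digests, report dye fluorescence that probably includes substantial DNA signal, and make no claim about RNA quadruplex abundance.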